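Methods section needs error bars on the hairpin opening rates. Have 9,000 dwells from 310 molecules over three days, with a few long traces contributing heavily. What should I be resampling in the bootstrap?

Resample whole molecules, keeping each one's dwells together. Dwells from one molecule share its local environment and any quirks in state assignment, so treating all 9,000 as independent will usually make the error bars too small.

Within each day, draw that day's number of molecules with replacement, pool their dwells, and refit exactly as you did for the reported rate. Repeat 5,000 times and take the 2.5th and 97.5th percentiles. For opening rates, I'd fit the closed dwells by maximum likelihood, allowing for the shortest detectable dwell and treating those cut short by bleaching or the movie's end as censored, since dropping them inflates the rate.

The long traces may widen the interval, which is appropriate, but they also pull the estimate toward their own rates. Refit without the five biggest contributors, and plot each molecule's rate against its trace length. If little changes, keep the pooled fit. If molecules really differ, report the median per-molecule rate, bootstrapped the same way, or use a random-effects model if many have only a handful of dwells.

Fit each day separately too. Three days are too few to bootstrap, so your interval won't include day-to-day variation. If the daily rates differ by more than their intervals allow, report their mean and standard deviation with n = 3, and check the room temperature records, since opening is very temperature sensitive. Save the opening and closing rates from each resample together, so that any equilibrium constant gets the right interval as well.

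For the pooled fit, the methods could read: "Opening rates were estimated by maximum likelihood from closed-state dwell times (9,000 dwells, 310 molecules, three days). Error bars are 95% percentile confidence intervals from 5,000 bootstrap resamples of whole molecules, stratified by day."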